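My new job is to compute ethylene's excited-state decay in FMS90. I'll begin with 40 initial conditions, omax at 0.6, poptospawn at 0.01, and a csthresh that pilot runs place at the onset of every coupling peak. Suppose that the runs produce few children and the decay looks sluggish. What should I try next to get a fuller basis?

Anyone would suspect missed coupling regions, but the pilot calibration of csthresh covers that.

Turning up omax is tempting, except that it serves as both a floor and a ceiling. Raise a number like that and whatever headroom I gain in one test comes with a higher hurdle in the other. Here I'd forgive more duplication while turning away children for being unlike their parents. Decay could get slower still, and I might call that the better-converged answer.

FMS90 wants overlap above omax between parent and child at spawning, then below omax between the back-propagated child and existing functions. So neither 0.9 nor 0.1 is a route to completeness. I'll repeat the same initial conditions at 0.4 and 0.5 and log which test refuses each child. If the populations differ, I'll edit the code to vary the two criteria separately. If they agree, I'll keep omax between 0.4 and 0.6 and look elsewhere for the sluggishness.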